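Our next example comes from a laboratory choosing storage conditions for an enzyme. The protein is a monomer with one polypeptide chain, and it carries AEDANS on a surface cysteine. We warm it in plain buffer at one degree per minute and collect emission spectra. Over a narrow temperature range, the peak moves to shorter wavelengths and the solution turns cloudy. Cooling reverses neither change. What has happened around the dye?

A blue shift can mislead when the dye sits on a subunit that can leave a complex. A myosin light chain, for instance, can emit further to the blue simply by coming free, and there you would measure the free subunit first. Our enzyme, however, is a lone polypeptide with no partner to leave. We therefore take the ordinary reading: the dye has entered less polar surroundings, probably within aggregated protein, given the cloudiness. Plot the shift against temperature and report the apparent denaturation midpoint together with the heating rate.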